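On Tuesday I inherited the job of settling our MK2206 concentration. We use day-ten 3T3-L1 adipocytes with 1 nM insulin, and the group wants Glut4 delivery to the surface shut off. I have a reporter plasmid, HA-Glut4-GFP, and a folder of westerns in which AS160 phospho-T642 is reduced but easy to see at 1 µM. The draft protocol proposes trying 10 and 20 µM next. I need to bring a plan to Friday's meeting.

A substantial T642 signal can outlast the entire translocation response. So 1 µM may already be enough, and dosing to clear the lane would overshoot. These westerns only tell me that Akt was engaged.

I'll let the reporter decide. My cells get two hours of starvation, an hour of vehicle or drug (0.01–10 µM, half-log spacing), and half an hour with or without insulin. I'll stain HA without detergent and collect background-corrected HA/GFP from around 50 cells per condition, three times over.

For each dose, I'll subtract its unstimulated value from its stimulated value and divide by the same difference for vehicle. I'm fixing my cutoff now at 0.10 and taking the lowest dose that passes.

I also need resistant Akt2-W80A, expressed near native levels like the reporter. It should restore the normal insulin curve at my dose and do nothing without drug. Beyond 1 µM, I can't count on its resistance.

Since labs disagree about this mismatch, I'll blot sister wells to see whether ours show it.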